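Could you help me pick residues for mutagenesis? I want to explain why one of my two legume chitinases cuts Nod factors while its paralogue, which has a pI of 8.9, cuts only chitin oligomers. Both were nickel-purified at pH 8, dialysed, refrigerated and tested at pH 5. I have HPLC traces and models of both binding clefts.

First establish that there is a difference to explain. Your workflow can hide Nod factor cleavage while sparing oligomer digestion, so you could end up mapping an artefact.

Re-extract the paralogue cold at pH 7.5. As it elutes, add one volume of glycerol and adjust to pH 7.0 with 500 mM sodium acetate, pH 4.0. Dilute it strongly, fresh and undialysed, into Nod factor reactions buffered with phosphate at pH 7.0, including an empty-vector control. Keep all these changes, because their individual contributions and generality are unknown. If cleavage appears, rethink the comparison before ordering primers.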